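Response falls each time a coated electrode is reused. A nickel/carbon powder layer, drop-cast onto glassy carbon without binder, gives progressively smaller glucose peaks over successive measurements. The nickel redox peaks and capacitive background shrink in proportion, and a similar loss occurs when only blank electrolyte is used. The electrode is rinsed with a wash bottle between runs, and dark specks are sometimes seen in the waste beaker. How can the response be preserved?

Add a binder and rinse more gently, because the powder is almost certainly washing off. The dark specks, the loss in blank electrolyte and the proportional shrinking of nickel peaks and background all point to lost material rather than fouling.

Try about 5 mg of powder in 1 mL of 1:1 water and isopropanol with 20 to 50 µL of 5% Nafion. Sonicate for 20 to 30 minutes, cast about 5 µL onto a freshly polished, dry 3 mm disc, and let it dry fully at room temperature. Keep the layer thin, since thick deposits crack and flake. Too much Nafion slows glucose access, so use the least that holds, and recalibrate.

Replace the wash bottle with dips in two beakers of water, and never wipe the face. Keep the upper potential below the onset of oxygen bubbling, which can also lift the film.

To check the fix, condition until the scans overlap, then compare the nickel peak charge over ten blank runs without rinsing and ten with dipping. Loss only with dipping calls for more binder, while loss without it suggests bubbles, vigorous stirring or an overly thick coat.

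If shedding continues, add a 2 µL overcoat of 0.1% Nafion. Failing that, mix the powder into a carbon paste electrode or electrodeposit nickel directly onto the glassy carbon.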